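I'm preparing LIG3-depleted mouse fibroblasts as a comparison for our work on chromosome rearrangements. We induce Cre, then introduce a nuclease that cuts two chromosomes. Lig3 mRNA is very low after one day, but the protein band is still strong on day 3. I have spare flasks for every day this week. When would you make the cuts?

Most people would wait for a blank western, but the cells may be dying by then. In DT40, the band outlasts ligation activity, which collapses within two to three days. I would test each day's whole-cell extract on sticky-ended linear plasmid, comparing the joined fraction with uninduced dilutions and scoring apoptosis alongside. Cut once joining bottoms out in healthy cultures, band or no band. Crude DT40 extract reports mainly LIG3, although living cells also repair with LIG1 and LIG4. Not every lab finds the same, so validate your fibroblast assay with extracts lacking those two ligases.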